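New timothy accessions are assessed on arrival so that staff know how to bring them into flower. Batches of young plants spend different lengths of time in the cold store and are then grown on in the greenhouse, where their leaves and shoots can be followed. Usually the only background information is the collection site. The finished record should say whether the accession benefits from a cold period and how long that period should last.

1. Give vegetative plants 0, 2, 10, 12 or 15 weeks at 4–6 °C in short days, ending together so that later conditions match. Add known northern and southern controls, since origin predicts behaviour only roughly.
2. Grow on at 15–20 °C with 16 h of light. Twelve hours can prevent flowering altogether, while 20 h can let northern types bypass cold.
3. Base the assessment on heading, noting dates and non-heading plants for about 100 days. Never infer indifference to cold from steady leaf numbers, because chilling can nearly halve the time to heading while barely changing them.
4. Score tillers as vegetative, elongating or generative, dissecting when unsure, because stems with nodes may lack a floral apex.
5. Find the duration at which heading date and the generative percentages of both main and side tillers level off. Main tillers alone can suggest too short a treatment.
6. Enter "cold-requiring" when only chilled plants head, "facultative" when cold hastens or increases heading, or "unresponsive" when heading is equally good without it. Add the photoperiod, because the class can change with it.
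7. Confirm that the controls differ, and repeat. These settings rest on little evidence, and runs can disagree.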